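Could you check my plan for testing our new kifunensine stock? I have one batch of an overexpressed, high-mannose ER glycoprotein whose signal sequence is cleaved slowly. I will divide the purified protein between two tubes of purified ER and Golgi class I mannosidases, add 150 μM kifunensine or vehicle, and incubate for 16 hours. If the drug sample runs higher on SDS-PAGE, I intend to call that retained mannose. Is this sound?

Yes, it is. Long, high-dose kifunensine treatment of cells can leave overexpressed EDEM1 with an unexplained shift that survives N-glycan removal. That is why comparable cell experiments call for lanes with and without PNGase F.

Your protein meets the drug only after purification. Both tubes start with identical material, and the only enzymes present trim mannose, so no cellular processing can differ between them.

Run the two reactions beside the starting material. If the vehicle band drops while the kifunensine band stays put, attribute the difference to retained mannose.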